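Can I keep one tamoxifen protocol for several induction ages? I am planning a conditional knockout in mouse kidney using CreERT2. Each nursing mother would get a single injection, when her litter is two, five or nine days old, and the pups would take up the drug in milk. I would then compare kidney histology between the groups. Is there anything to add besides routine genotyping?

Each group's histology reflects both when the gene was lost and how many cells lost it. With this route, measured kidney Pkd1 deletion drops from about a quarter of floxed alleles on days 1–2 to around 1% on days 8–10. Your gene may do likewise, so quantify its deletion for all three ages, with sensitivity to 1% or less for day 9. Confirm each with a calibrated recombined-junction assay, since inside/outside copy ratios score lingering excised circles as undeleted. Start with day 2, and add later groups only where deletion is adequate and comparable.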